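What does a cutoff throw away? In three-dimensional genome modeling, infrequent contacts between chromosomes are commonly dropped as noise. Collectively, however, they position the chromosomes, so the resulting model can fold each one plausibly and still misplace it.

In hearing research, scalp recordings are often tested only at a modulated tone's central frequency. Some healthy listeners respond detectably only at a flanking frequency, possibly because neural sources cancel, and get counted as nonresponders. Both rules mistake the usual appearance of a signal for a requirement.

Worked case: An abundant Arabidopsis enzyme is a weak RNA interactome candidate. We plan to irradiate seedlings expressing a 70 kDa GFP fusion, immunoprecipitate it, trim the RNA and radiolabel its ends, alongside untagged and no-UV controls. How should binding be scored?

Requiring label at 70 kDa would again exclude whatever is real but atypical. A scarce form with altered mobility, like the flanking response, would go uncounted, and a binder would be rejected. That such forms exist in living plant cells is only a suspicion, drawn from sparse yeast evidence.

Test it by overlaying the full autoradiograph with a GFP blot of the same membrane before attributing any band to contaminants. Calculate label per unsaturated GFP signal for each species individually. A matching band, particularly a smaller one, may be a fragment made in the extract, even if it appears without UV. Check whether lysate incubation strengthens it or protease inhibitors weaken it, and report a subpopulation only after excluding cleavage. Record a blank 70 kDa band as unresolved, since bound RNA may label poorly.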